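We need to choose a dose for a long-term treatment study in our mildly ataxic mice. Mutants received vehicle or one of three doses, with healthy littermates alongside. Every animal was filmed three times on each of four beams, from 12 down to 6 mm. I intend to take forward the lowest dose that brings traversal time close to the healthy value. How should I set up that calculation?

A ranking based on traversal time could select a dose that leaves the mice unable to walk the beam. Impaired animals sometimes pull themselves along at ordinary walking speed, which your calculation would count as recovery.

Recode the films to hide the groups. Mark each trial as a walk (belly clear, paws on top), a crawl (belly dragging or sides clasped) or a failure (fall, jump or rescue). Calculate walking success per mouse as walks over attempts, leaving failures in.

Next, find where vehicle mutants differ from healthy littermates. Apply Fisher's exact test to the numbers walking most trials, with a threshold of 0.05 divided by four. The gap could be confined to the middle beams or to the narrowest, so plot the dose response on all of them.

Favor the lowest dose that restores walking where it was lost, with times and slips, split by style, in agreement. Check weight, strength and an independent gait task before committing.

Crawling doesn't preserve speed in every lab's mice. Time both styles at matching diameters to see whether it does in yours.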